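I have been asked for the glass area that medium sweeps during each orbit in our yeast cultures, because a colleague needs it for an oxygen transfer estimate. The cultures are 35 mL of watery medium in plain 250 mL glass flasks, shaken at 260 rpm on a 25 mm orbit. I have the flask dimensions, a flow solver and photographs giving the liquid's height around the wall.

I should join the modelled base and cone tangentially before calculating any area. For corner radius r and cone angle α from vertical, that means continuing the arc through 90° + α, to height r(1 + sin α). Stopping at 90° leaves a kink. Although the wall moves less than a millimetre, the simulated crest and tail can drop by up to about 15 mm, shrinking my swept area. That size is uncertain at our settings, so I will check against the photographs, watching for a false shoulder at junction height. Wetting adjustments should matter little.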